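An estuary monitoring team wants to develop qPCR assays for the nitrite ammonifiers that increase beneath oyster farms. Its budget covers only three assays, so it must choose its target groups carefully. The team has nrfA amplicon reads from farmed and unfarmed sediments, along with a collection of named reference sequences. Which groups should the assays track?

Choosing targets requires recognizing related sequences. Reads reflect gene ancestry, whereas reference names reflect host ancestry, and gene transfer separates the two. Suppose one clade spans three equally matching phyla. Each draws about a third of the bootstrap votes, so a cutoff of 50 leaves only Bacteria. Those votes sum if they share a label. Therefore, find each reference's clade on a protein tree and prefix every rank: `CladeX_Bacteria;CladeX_Phylum;` and onward. Classify OptiClust OTUs, since greedy merging can dilute farm responses. Choose targets within responding clades, confirming their placement on the tree.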